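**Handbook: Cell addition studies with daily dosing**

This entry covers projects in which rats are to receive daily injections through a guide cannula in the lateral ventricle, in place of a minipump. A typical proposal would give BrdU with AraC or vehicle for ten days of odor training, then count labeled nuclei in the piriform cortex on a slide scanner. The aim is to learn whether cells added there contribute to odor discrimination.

1. **Give BrdU intraperitoneally to all groups.** With continuous ventricular infusion in rats, lateral regions show little or no labeling, and AraC barely alters medial amygdala counts. Daily boluses aimed at piriform cortex therefore need checking. Inject BrdU once daily throughout treatment, using the lowest dose within 50–200 mg/kg that labels reliably and preserves growth.
2. **Run a few AraC and vehicle rats first.** Match the planned age, dose and ten-day schedule, because knockdown under one regimen does not establish it under another.
3. **Scan piriform cortex and a periventricular region.** The second is a positive control that separates a failed treatment from a missed target.
4. **Calculate 1 − (mean AraC count ÷ mean vehicle count) for each.** If neither region shows knockdown, review delivery, dose and sample size. If only the control does, try local infusion and count again.
5. **Start the training study only after piriform counts fall.** Otherwise, normal discrimination could simply mean that the new cells were never removed.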